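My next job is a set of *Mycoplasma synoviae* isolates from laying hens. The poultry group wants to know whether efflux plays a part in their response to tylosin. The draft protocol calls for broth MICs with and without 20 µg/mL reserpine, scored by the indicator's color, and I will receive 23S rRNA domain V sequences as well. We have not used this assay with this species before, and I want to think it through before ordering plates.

An unchanged well only tells me that the cells did not grow enough to turn it. If the reserpine addition slows them, I could mistake that for restored tylosin activity. In the ATCC 25934 lineage of *M. hyopneumoniae*, in one medium, adding 20 µg/mL inhibits growth without antibiotic. At 5 µg/mL that lineage grows normally, and large macrolide shifts can still appear. I cannot assume either result for *M. synoviae*, so choosing the dose comes first.

1. I will grow replicate antibiotic-free cultures of each isolate at 10⁶ CFU/mL with 5, 10 and 20 µg/mL reserpine. Beside them will go a solvent control matched to each dose, untreated culture and sterile medium.
2. I will compare colors when the untreated culture turns. That takes about 48 hours for *M. hyopneumoniae*, but I will follow these cultures' own timing.
3. If only reserpine wells lag, reserpine is responsible, and I will take the highest dose with no lag. If solvent wells lag too, I will reduce or change the solvent and repeat. If nothing lags, 20 µg/mL is acceptable.
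4. I will confirm normal growth at the chosen dose by daily colony counts for 96 hours.
5. I will then measure tylosin MICs with and without that dose, keeping solvent equal. Every isolate gets reserpine-only, solvent-only and untreated controls, and its MICs count only if these turn together.
6. I will divide the MIC without reserpine by the MIC with it. A reproducible value of four or more suggests efflux without demonstrating transport, while no shift leaves efflux possible.
7. I will read each ratio beside the domain V sequence, since a target mutation and efflux can occur together.

I will order enough plates for both stages and amend the draft so that the tolerance check sets the dose.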